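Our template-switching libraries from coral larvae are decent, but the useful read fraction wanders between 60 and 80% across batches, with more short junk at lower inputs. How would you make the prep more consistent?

I'd start by fixing the ratio of oligos to RNA, because junk that rises as input falls is usually primer and switching oligo reacting with each other. Measure RNA fluorometrically and use one amount that nearly every sample can supply. At that input, test the RT primer at full, half and quarter strength. Keep the switching oligo near 1 to 2 µM, with a 5′ biotin to limit concatemers, in single-use aliquots at −80 °C.

Next, standardise the cleanup. For inserts over 200 bases, use 0.8× beads before and after PCR, with fresh ethanol. For short tags, use PAGE instead. Choose cycle numbers by qPCR, stopping before the plateau, and check traces before pooling, since short products cluster preferentially.

The other likely contributor is extraction quality, as coral mucus and lipids can inhibit reverse transcription. An extra column cleanup usually helps.

To separate these causes, include an aliquot of one good RNA and a no-RNA control in every batch. If the reference varies too, look at reagents and handling. If only the larvae vary, look at the extractions. Junk matching the blank is oligo-derived, whereas short coral inserts suggest degradation.

If you make 5′ tags and junk containing the oligo-dT primer persists, try 5′ biotin-TEG on that primer too, which may hinder its copying into byproducts. The gain is uncertain, so compare both versions on one RNA. With streptavidin capture, your final PCR must select a handle unique to the switching oligo.

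For samples that remain poor, pool more larvae or sequence about a third deeper, which makes up the gap between 60 and 80%.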